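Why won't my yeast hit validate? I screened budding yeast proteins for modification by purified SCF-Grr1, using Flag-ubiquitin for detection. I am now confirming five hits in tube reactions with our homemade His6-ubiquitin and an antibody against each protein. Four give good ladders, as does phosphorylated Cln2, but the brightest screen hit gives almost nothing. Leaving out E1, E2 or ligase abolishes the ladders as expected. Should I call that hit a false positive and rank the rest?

Calling it false now could throw away a good substrate and leave the others in the wrong order. You changed ubiquitin between screen and validation. His6-ubiquitin can work poorly on one substrate and normally on another with the very same ligase. Cln2 and your dropout lanes could look perfect either way.

1. Test the missing hit and Cln2 with untagged, His6- and Flag-ubiquitin in one experiment. Use equal ubiquitin concentrations and the same E2, and vary nothing else. This is the step that matters most.
2. Read the pattern. If untagged ubiquitin lifts only the hit, your validation was biased, and good activity with Flag points to His6 specifically. If it lifts both proteins about equally, suspect your homemade stock or a general tag defect. If it lifts neither, investigate the E2, folding, Grr1 binding and priming phosphorylation.
3. Reassay all five hits for ranking. Start with 75 µM untagged ubiquitin, 0.2 µM substrate, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP. Incubate at 30°C alongside ligase-free controls, quenching portions in SDS sample buffer at about 0, 2, 5, 15, 45 and 90 minutes.
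4. Run Cdc34 and UbcH5b as separate series, because one may build chains where the other mostly adds single ubiquitins. A sluggish UbcH5b series may need 1 µM E2 and 150 nM ligase.
5. Quantify the unmodified band, U, without saturation. Plot 1 − U(t)/U(0) and rank by the initial ligase-dependent rate. Five different antibodies will not give comparable ladder intensities.

Your four ligase-dependent positives remain positives. Be aware that the evidence for selective His6 interference is slim, with no dependable figure for its size or frequency. Flag has not been shown to be harmless in general, so validate any tag you keep against untagged ubiquitin for every hit. You will also need experiments in yeast before claiming that Grr1 regulates these proteins.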